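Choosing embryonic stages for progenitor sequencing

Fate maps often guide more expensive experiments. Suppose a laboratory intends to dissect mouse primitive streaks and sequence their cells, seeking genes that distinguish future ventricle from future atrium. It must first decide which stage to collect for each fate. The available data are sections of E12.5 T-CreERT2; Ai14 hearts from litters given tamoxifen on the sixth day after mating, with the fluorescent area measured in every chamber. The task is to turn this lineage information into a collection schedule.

First extend the fate map with progressively later doses, and date each chamber's progenitors by when its label disappears. Cells that have left the streak and shut off T can no longer be marked, so the chamber that drops out first belongs to the earliest collection.

The existing sections cannot supply this order. A gavage of about 0.08 mg/g acts for a day or more, spanning cohorts that are only hours apart. Because T rises over this interval, the later atrial cohort holds more CreERT2, and it tends to be labelled around threefold more completely. Assigning the best-labelled chamber to the stage nearest the dose would swap the two fates, and every gene comparison would inherit the error. Advancing the dose to E5 makes labelling sparse, and neither that nor reducing the dose has proven selectivity.

In practice, define E0 by a two-hour mating. Dose separate litters at E6 plus 8 hours, E7 plus 7 hours and E7 plus 11 hours, adding intermediate times as needed. At E12.5, calculate for each chamber:

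coverage = labelled myocardial area / total myocardial area

Compare chambers within each heart. Ventricular coverage should collapse first, with atrial and outflow coverage following.

Next, convert dose times into stages. Establish the onset of activity, normally within two hours, by nuclear Cre staining and PCR for the recombined allele. Obtain a minimum duration by dosing before T is expressed. Stage parallel litters morphologically, and compare their nuclear Cre by staining together for the oestrogen receptor domain and imaging identically. Expect to collect mid-to-late streak embryos for ventricular progenitors and no-bud to early-bud embryos for atrial progenitors. Select each by its appearance, since age is an unreliable guide.

Foxa2-CreERT2 induced at E6 plus 21 hours offers a direct ventricular label that spares atria. It marks only about a tenth of the ventricle, misses some hearts, and also marks outflow tract, endoderm and axial mesoderm, so fluorescence alone cannot define a pure sample.

The evidence for these timings is modest, and the role of Cre level is inferred from correlation. Confirm the series locally before sequencing.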